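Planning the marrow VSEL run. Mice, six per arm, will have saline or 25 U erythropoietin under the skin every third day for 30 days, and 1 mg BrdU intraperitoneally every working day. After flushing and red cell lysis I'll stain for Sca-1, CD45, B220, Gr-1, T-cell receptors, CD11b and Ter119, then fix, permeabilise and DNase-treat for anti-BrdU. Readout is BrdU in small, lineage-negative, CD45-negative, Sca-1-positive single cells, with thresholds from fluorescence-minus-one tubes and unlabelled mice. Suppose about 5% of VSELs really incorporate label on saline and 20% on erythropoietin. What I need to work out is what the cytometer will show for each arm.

With a population this rare, the first thing to size up is what else could enter the gate. VSELs are roughly 0.01–0.03% of marrow cells, while erythroid cells make up tens of percent, expand on erythropoietin and will be heavily labelled. To turn 5% into 20% by contamination alone, fully labelled intruders would have to supply about one gated event in six, or roughly 20–60 per million marrow cells.

Erythroblasts, however, are Ter119-positive and Sca-1-negative, so they would have to escape two exclusions. Ter119-negative progenitors, very roughly 1% of marrow, can be CD45-low, but they are large and essentially Sca-1-negative. A few per thousand would have to appear both tiny and Sca-1-positive, which is unlikely with a well-separated gate. Extruded nuclei are small, but they also lack Sca-1 and generally retain some Ter119. I would titrate Ter119 on treated marrow so that it stays in excess, and check CD71 on the gated BrdU-positive events, but I don't expect these cells to dominate.

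Label timing is the other consideration. Each injection is available for only an hour or two, against an S phase of roughly eight hours, so some divisions will be missed. That makes BrdU an underestimate of all cycling, but your 5% and 20% already refer to cells that incorporated it. Losing that signal would take several further unlabelled divisions, which is unlikely in mostly quiescent cells receiving about 22 doses.

You should therefore see about 5% BrdU-positive VSELs on saline and about 20% on erythropoietin, perhaps slightly less if weakly labelled cells fall below threshold. Acquiring two million cells should give roughly 200–600 VSELs, including 10–30 positives on saline and 40–120 on erythropoietin. Start with extra cells to cover fixation losses, and set the scatter threshold low enough to retain small fixed cells.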